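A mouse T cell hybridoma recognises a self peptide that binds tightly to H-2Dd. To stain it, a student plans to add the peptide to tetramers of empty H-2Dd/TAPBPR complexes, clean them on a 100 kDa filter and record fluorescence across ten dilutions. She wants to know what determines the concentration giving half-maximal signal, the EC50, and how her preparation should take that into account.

Staining depends on how many arms carry peptide. If a fraction f is loaded, each tetramer averages 4f useful arms. TAPBPR widens the groove and weakens peptide binding, and f rises slowly even with tight binders. Filtration removes only detached chaperone, so washing cannot raise f. An hour's loading therefore leaves fewer working arms, raising EC50 roughly two- to threefold, though that estimate rests on one peptide.

It follows that she should load overnight at 4 °C, using tenfold molar peptide over monomer. After washing, SDS-PAGE beside a no-peptide control should confirm that TAPBPR's 45–50 kDa band has vanished.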